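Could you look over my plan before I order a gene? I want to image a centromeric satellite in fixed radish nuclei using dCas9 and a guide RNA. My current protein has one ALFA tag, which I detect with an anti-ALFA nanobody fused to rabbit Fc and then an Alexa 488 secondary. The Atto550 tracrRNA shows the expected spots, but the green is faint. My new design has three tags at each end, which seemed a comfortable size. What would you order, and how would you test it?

Your two antibody layers can make use of far more tags than you have drawn. With this detection, brightness rises almost in proportion from three tags to twelve in total, so your design gives up about half the available signal.

1. Order six ALFA tags, dCas9, six more tags and a histidine tag, in that order. Stop there, because twelve per end tends to label more weakly with more background.
2. Put five-residue glycine-serine linkers between the copies to follow the established design, but expect no brightness from them.
3. Stain with the old and new proteins at matched concentrations, and include a no-guide slide.
4. For 25 to 50 nuclei each, calculate (green foci − green background) / (red foci − red background). Take background inside the nucleus, away from the spots.
5. Inspect raw brightness and background too, since the ratio can conceal poor DNA binding.

Expect roughly five times your present signal. The evidence is limited to an abundant plant centromere repeat, so let these slides confirm the gain in radish.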